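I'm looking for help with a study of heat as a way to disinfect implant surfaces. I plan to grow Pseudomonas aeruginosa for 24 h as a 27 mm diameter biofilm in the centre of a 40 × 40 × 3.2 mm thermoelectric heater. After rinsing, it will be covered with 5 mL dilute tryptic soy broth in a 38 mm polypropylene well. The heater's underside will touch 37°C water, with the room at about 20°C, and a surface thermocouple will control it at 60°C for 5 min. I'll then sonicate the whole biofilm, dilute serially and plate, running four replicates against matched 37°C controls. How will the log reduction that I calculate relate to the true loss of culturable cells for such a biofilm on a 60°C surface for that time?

Thermal killing depends steeply on temperature, and a pooled count is dominated by whichever region survives best. So it is worth asking whether the biofilm's rim could run cooler than the thermocouple. A rim several degrees below the set point would leave extra survivors and understate killing.

Your geometry makes that unlikely. The biofilm ends 6.5 mm from the nearest heater edge and 5.5 mm inside the well wall. A thermoelectric module delivers heat across nearly its whole face, so the rim is heated from directly below, and the ceramic plate conducts well enough to smooth local differences. The main heat loads, the broth above and the bath below, are spread fairly evenly over the biofilm's footprint. The extra loss at the perimeter is to air and through insulating polypropylene, both weak routes, and its effect fades over several millimetres. As a rough estimate, the rim should be within a few tenths of a degree of the centre, which would make little difference to a reduction measured in logs.

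The broth is about 4 to 5 mm deep and will lag behind the surface, but a biofilm tens of micrometres thick follows its support within a fraction of a second and should sit within roughly a degree of it. That small vertical gradient is also part of what being on a 60°C surface means. Sonicating the whole biofilm samples every region, and the matched controls share the rinsing, recovery and plating losses, so those largely cancel in the ratio.

Calculate the mean log10 CFU of the controls minus that of the heated samples, reporting a lower bound if plates have no colonies. That log reduction should be a good estimate of the true loss of culturable cells after five minutes on a 60°C surface, within the scatter of your four replicates.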